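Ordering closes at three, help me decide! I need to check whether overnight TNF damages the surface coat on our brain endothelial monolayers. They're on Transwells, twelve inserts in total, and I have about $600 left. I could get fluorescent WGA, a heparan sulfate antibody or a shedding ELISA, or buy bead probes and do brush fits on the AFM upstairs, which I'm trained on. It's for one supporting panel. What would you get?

Get the fluorescent WGA, assuming you can use a confocal. It usually costs $200 to $400, needs little optimisation and shows the coat directly, which suits one supporting panel. Choose a red or far-red conjugate to reduce membrane autofluorescence, and add neuraminidase as a positive control if the budget allows.

I'd use five inserts for vehicle, five for TNF, one for neuraminidase and one unstained, splitting the main groups across independent cultures if possible. Without an established TNF dose, start at 10 ng/mL. For neuraminidase, try 0.1 to 0.5 U/mL for an hour at 37 °C in serum-free medium.

Stain live from the apical side with 5 µg/mL WGA in cold HBSS containing calcium and magnesium for 15 minutes, since the cold limits uptake. Rinse gently, fix in 4% paraformaldehyde for 10 to 15 minutes and add Hoechst without permeabilising. Cut out the membranes and mount them cells up, with a spacer so the coverslip doesn't crush them.

Take five z-stacks per insert at identical settings, choosing fields in the nuclear channel. Report background-subtracted apical intensity and coverage, with one value per insert, rather than thickness, which confocal resolves poorly. Count nuclei too, so that cell loss isn't mistaken for coat loss.

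WGA binds sialic acid and N-acetylglucosamine broadly, so it can miss selective heparan sulfate shedding. If your claim is specifically about heparan sulfate, buy the 10E4 antibody instead. A syndecan ELISA is better if you have no confocal or want to claim shedding, but it would take most of your money. I'd skip AFM, because mounting the membranes and fitting the curves is too much work for this panel.

Before staining, collect the apical medium, spin it and freeze it at -80 °C. If the WGA result is ambiguous, you can run the ELISA later without new inserts.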